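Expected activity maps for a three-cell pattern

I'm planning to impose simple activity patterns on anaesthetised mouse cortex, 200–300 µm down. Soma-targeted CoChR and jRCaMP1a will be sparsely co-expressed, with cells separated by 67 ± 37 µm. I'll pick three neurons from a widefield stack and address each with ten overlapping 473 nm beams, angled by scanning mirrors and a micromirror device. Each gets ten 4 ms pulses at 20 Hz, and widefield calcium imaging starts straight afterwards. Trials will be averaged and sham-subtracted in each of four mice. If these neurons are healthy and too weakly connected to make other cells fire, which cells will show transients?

The camera reports red fluorescence from calcium-bound jRCaMP1a. Ten spikes in half a second should give a transient lasting well beyond the train, so imaging afterwards loses little. Without spikes, the maps should be essentially flat, since the blue light is already off and jRCaMP1a shows little blue-light photoswitching.

The main question is whether stray blue light could fire an unchosen cell. Scattering is substantial at 200–300 µm, and CoChR is sensitive. However, the ten beams add fully only at the target, so a cell crossed by one beam receives roughly a tenth of the combined power, plus scattered light. Scattering is mostly forward, broadening the focus to perhaps a few tens of micrometres, with a longer spread in depth. Soma targeting greatly reduces excitation through passing processes. A typical neighbour 67 µm away would therefore need much greater sensitivity than the target, or power well above threshold, to fire. The spread in spacing does leave some pairs within about 30 µm, and these could occasionally be recruited, especially if they lie one above the other.

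Emitted light also scatters, so a target's transient can spill into a silent neighbour's region of the widefield image. Sham subtraction will not remove this. With sparse labelling, however, it should appear as a weak halo that fades with distance and copies the target's time course. A cell that really fires would produce its own peak centred on its soma.

The expected maps therefore show clear transients in the three chosen neurons, with the other cells essentially silent apart from faint spillover and an occasional very close neighbour. Choosing targets with no labelled soma within roughly 50 µm, including above and below, and using the lowest reliable power should keep those exceptions rare.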